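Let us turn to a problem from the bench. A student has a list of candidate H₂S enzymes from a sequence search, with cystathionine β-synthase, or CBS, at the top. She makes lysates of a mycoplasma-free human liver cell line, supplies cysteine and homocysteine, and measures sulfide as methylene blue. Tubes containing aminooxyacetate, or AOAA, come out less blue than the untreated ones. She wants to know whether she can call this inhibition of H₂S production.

Before answering, ask whether the drug could also be hitting an enzyme that uses sulfide. In bacteria, that is a real possibility. Their apparent CBS relatives are frequently cysteine synthases, which join sulfide to O-acetylserine, and blocking those can let more H₂S escape. But her cells are human. They have no CysK or CysM, and their CBS really does generate sulfide from these substrates. So yes, she can take the ordinary interpretation.

To put a number on it, she matches protein, substrates and cofactor across sealed tubes and stops the reactions while accumulation is still linear. She subtracts a boiled-lysate blank and converts absorbance with a sulfide standard curve. Percent inhibition is one hundred times the difference between untreated and treated rates, divided by the untreated rate. She then repeats this over several doses with independent lysates.

Remember that AOAA also inhibits cystathionine γ-lyase. If she wants to assign the loss specifically to CBS, she should add a CBS knockdown. For the claim that AOAA reduces production, her present design is enough.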